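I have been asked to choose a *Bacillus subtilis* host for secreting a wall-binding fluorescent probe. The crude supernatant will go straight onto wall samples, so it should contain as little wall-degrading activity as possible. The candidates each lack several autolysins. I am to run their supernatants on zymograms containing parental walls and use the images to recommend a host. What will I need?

My choice would rest on an empty lane, and that could flatter a bad host. *Enterococcus faecalis* JH2-2 lacking three autolysins looks blank on parental walls while still releasing AtlE, which clears autoclaved cells of a poorly cross-linked mutant. I should check for a similar blind spot in *Bacillus*.

I'll need both a poorly cross-linked derivative of our strain and its parent, since it is unsettled whether weakening or preparation and renaturation expose AtlE. I'll harvest at about OD600 0.3, autoclave, strip half of each with 1 M HCl and wash. Both halves matter, because in suspension stripping assists certain enzymes and eliminates AtlE digestion.

That makes four gels with equal substrate loads. Each gets 20 µL of every overnight supernatant, plus positive and negative controls, followed by 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton.

Even four blanks won't certify a host as enzyme-free. I'll shortlist from the gels, test those supernatants on our intended wall samples in suspension, and recommend the least active.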